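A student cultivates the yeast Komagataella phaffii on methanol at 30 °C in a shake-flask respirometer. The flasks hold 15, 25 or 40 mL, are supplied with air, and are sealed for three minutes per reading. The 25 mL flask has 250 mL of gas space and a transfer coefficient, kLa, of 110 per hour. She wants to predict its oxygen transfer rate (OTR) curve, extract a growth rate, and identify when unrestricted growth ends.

Question 1. What shape and height should she predict?

She should predict an exponential rise ending in a sharp corner, provided the methanol lasts. A shoulder lasting hours is expected when the feed contains only a few percent oxygen, probably in part because respiration then removes an appreciable share of the headspace oxygen and weakens the driving force. Her feed is air, so the usual picture applies. The ceiling is kLa × C*, where C* is the oxygen saturation concentration. Taking C* as roughly 0.22 mmol/L gives a plateau near 24 mmol/L/h.

Question 2. Can she treat headspace oxygen as constant?

Yes, that is a good approximation. The fraction lost per closure is OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). In moles, litres, hours and bar, this is 0.024 × 0.025 × 0.05 × 25.2 / (0.21 × 0.25), or about 1.4% at the plateau. Oxygen thus slips only from about 21% to 20.7%. A small dip alone would not guarantee a corner, but with air she has no particular reason to expect rounding. A glance at the raw trace will show any drift across cycles.

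Question 3. How should she obtain and confirm her answers?

She should plot ln(OTR) against time and fit the linear stretch, which should run from the end of the lag almost to the corner. The slope is the growth rate, and the corner marks the end of unrestricted growth. If oxygen transfer sets the limit, the 40 mL flask will turn first and plateau lowest, while the 15 mL flask will turn last and plateau highest. Should that order fail to appear, she can vary the methanol or nitrogen supply and see whether the turn moves. Otherwise, she can report the corner time without adjustment.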